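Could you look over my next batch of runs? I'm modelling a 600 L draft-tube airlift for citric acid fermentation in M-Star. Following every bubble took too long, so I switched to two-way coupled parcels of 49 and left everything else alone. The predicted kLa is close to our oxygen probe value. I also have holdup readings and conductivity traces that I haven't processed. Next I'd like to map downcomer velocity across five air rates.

Set the third-law coupling exponent to 1 and repeat your baseline before launching the sweep. M-Star multiplies one bubble's force by N^n for a parcel of N, and its default has been n = 0.5. If your input shows that value, each parcel delivers the push of seven bubbles, and your liquid is probably moving at about half the speed individual tracking would give.

The probe agreement cannot settle this. Weak circulation leaves gas in the vessel longer, which adds interfacial area and keeps kLa nearly unchanged.

Next, pay for one N = 1 reference, using a smaller geometry for both cases if needed. Judge mean velocity, holdup and kLa independently. At your scale, full coupling should recover the velocity, with kLa perhaps slightly low. Keep parcels as small as you can afford, and process those conductivity traces so you can check real circulation as well as holdup.

Then run the five air rates, watching for an unstable surface or cells with gas fractions above one. Repeat that check if you later model a production vessel, where n = 1 can concentrate too much force in single cells.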